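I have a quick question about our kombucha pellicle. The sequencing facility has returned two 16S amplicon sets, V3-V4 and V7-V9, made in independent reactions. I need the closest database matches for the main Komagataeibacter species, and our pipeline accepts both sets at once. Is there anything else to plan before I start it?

Plan to run each set alone too, keeping the whole community and identical settings. Combined fitting works on read counts, so PCR bias and base errors can lengthen the candidate list, leaving many species better resolved by one region.

For each run, divide every target-species group's frequency evenly among its references and normalize within the species to get p. Report all three values of exp(−Σ p ln p), the effective candidate count. Tentatively use the run with the lowest, then verify its matches against both amplicons, since fewer candidates need not mean correct ones.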